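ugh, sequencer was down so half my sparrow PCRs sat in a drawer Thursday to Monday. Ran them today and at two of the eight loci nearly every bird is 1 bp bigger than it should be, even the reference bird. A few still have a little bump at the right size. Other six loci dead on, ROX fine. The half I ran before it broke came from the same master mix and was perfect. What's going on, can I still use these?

This is almost certainly extra base addition by Taq, and yes, you can use them. Taq adds an untemplated A to its products, stays active at room temperature and can then add a second base. Over the long weekend, those two loci either gained that second base or, if they normally run without the A, gained their first. The rescue is the same either way. The little bump is what remains of the original product. The tendency depends partly on the 5' end of the unlabelled primer, which is probably why the other six held. With the reference bird shifted and ROX fine, real alleles and sizing trouble are both unlikely.

Here's how I'd rescue the batch:

1. Overlay the reference bird's old and new traces. Both alleles should have moved about one base, with any leftover bumps at the old positions.
2. Give this batch its own bins at those two loci, shifted by the reference bird's offset, and keep the original allele names. Record the correction.
3. Check those calls by eye instead of subtracting one from everything, since not every bird shifted. A peak and a bump one base below it count as one allele, but a fully shifted allele leaves no bump. Take extra care if either locus has real one-base variants.
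4. Re-amplify any ambiguous birds, plus the reference and five or so clear ones, and run them promptly. They should return to the old sizes and match your corrected calls. If they don't, redo those two loci for the batch alongside a few birds from the first half. Reinjecting the drawer products won't help, because the added base stays on.

Next time the sequencer is down, put the plates straight at -20°C in the dark, as a fridge only slows the reaction. Adding three volumes of formamide, or EDTA to about 3 mM, also stops it. For future projects, PIG-tailed reverse primers and a longer final extension at 60°C help with incomplete A addition but can encourage the second base, so use only as much extension as you need and still freeze the plates. Those changes alter the sizes, so finish this dataset with your current protocol, or recalibrate the bins with your reference bird if you switch.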